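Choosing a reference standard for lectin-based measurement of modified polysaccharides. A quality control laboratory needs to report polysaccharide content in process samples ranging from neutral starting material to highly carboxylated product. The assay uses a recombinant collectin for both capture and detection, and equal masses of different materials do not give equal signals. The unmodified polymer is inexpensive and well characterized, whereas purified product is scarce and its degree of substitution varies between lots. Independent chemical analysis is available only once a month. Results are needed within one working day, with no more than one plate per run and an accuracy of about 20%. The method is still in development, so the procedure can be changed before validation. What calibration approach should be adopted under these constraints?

Use the unmodified polymer as the calibrator on every plate, with response factors matched to each sample's degree of substitution. A single uncorrected curve is unlikely to achieve 20% accuracy, because carboxylation can affect both capture and detection.

Before fixing the buffer, titrate parent and product at 5, 30 and 100 mM calcium, held constant through capture, washing and detection. With human mannan-binding lectin and carboxylated mannan, higher calcium can narrow the response gap without closing it. Other pairs may differ, so if yours responds, use the lowest level at which the gap stops shrinking.

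Establish the factors in that buffer using four or five retained lots spanning the process range, with content and substitution assigned at the monthly chemical analysis. Confirm that their dilution curves parallel the parent's, since a factor is otherwise invalid. Because signal alone cannot distinguish less material from more substitution, add a same-day estimate of substitution, such as carboxyl titration of a desalted, weighed portion. Process stage can substitute if it predicts response reliably.

Run an eight-point curve, blanks, and intermediate and highly substituted controls in duplicate, leaving room for about twelve samples at three dilutions in duplicate. Store standards as single-use frozen aliquots, require control recoveries of 80 to 120%, and recheck the factors monthly and with each new collectin lot.

If the curves are not parallel, use a pooled, stage-matched standard for each substitution band, which consumes little product at immunoassay concentrations. Before validation, test independent lots and mixtures of parent and product, since the parent may dominate the signal. If these miss the accuracy target, measure content by size exclusion chromatography with refractive index detection and retain the collectin assay for binding activity.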